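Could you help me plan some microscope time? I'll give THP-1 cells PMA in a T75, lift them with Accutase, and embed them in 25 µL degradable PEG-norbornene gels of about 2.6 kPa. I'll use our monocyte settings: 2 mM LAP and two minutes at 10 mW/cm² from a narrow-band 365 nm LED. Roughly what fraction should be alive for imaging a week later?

People tend to fear germicidal UV, but your LED doesn't emit those short wavelengths. I'd look instead at your reuse of settings across a change in cell identity. A procedure is only known to be mild for the state in which cells were tested, because differentiation can bring new vulnerabilities.

Monocytes stay highly viable for a week in gels like yours. Macrophages lifted from plastic can do much worse, perhaps because of the curing radicals, so you might book a session and have little to image. I can't give you a fraction, and not every lab sees the problem.

I'd reverse your steps. Embed untreated monocytes at 5 million/mL, give each gel 500 µL of complete RPMI with 200 nM PMA for 72 hours, then wash at least twice. Before booking, run a few gels with live/dead counts on days 1, 3 and 7, and confirm differentiation with CD11b and CD68.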